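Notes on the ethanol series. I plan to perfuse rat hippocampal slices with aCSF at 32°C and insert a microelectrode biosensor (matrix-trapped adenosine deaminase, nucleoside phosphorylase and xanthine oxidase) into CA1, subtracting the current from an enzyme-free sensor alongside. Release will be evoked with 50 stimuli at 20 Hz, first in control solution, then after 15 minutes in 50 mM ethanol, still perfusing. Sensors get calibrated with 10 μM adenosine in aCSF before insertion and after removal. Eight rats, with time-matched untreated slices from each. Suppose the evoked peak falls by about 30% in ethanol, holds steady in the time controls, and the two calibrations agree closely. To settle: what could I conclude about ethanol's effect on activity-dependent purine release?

The three enzymes convert adenosine through inosine and hypoxanthine to urate and peroxide, which the electrode oxidises. The subtracted signal therefore reports adenosine plus those two intermediates. Direct electrode responses to ethanol should largely cancel against the enzyme-free sensor, and each peak is measured from its own prestimulus baseline.

Could ethanol slow the enzymes and fake the drop? Matching calibrations exclude lasting damage, so it would have to be reversible inhibition, strong enough to remove nearly a third of the response. But 50 mM is only about 0.3% by volume, far below the levels at which ethanol generally disturbs enzymes as a solvent, and it bears little resemblance to their purine substrates. That is not a credible source of a 30% fall. The steady time controls also exclude rundown from repeated stimulation.

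Provided the fall is consistent across the eight rats, each compared with its own time control, I can conclude that 50 mM ethanol reduces activity-dependent purine release in CA1, lowering the evoked extracellular peak by about 30%.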